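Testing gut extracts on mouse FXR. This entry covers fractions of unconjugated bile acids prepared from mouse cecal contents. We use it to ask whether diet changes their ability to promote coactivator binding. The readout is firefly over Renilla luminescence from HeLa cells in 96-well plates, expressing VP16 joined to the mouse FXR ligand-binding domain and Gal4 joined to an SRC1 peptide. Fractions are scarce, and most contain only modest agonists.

1. Before spending samples, cotransfect unfused RXRα at doses spanning 5 ng per well. Although Gal4 binds the reporter, FXR may need extra RXR to reveal weak agonists.
2. Include an RXR-free mix, matched with empty vector, because evidence for the requirement covers few constructs.
3. Challenge each mix with vehicle, obeticholic acid and chenodeoxycholic acid. The stronger agonist alone could respond while weaker ones remain undetectable.
4. Divide each normalized signal by that mix's vehicle value, since baselines can shift.
5. Keep the lowest dependable RXR dose for all fractions, so that diets remain comparable.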